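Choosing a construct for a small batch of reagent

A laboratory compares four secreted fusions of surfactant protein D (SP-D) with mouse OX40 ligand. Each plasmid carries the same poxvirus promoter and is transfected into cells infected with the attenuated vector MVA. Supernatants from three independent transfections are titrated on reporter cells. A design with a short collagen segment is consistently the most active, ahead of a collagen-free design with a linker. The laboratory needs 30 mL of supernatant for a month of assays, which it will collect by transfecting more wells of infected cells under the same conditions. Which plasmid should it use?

It should use the plasmid that performed best, the one with the short collagen segment.

A ranking of this kind needs caution when the cassette will later be moved into a poxvirus genome. Collagen-containing SP-D fusions can be made well from a plasmid in infected cells yet poorly by a recombinant virus. The evidence for this is narrow, but it justifies building a collagen-free virus beside the favourite and comparing their output.

Here, the batch will itself come from transfected, infected cells. The gene stays on the plasmid, so the comparison has already measured the process that will supply the reagent. The ordinary procedure applies.

1. Check that supernatant from infected cells given an empty plasmid produces little reporter signal.
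2. Choose a fixed signal on the rising part of the titration curves, and record the dilution factor at which each supernatant gives it. Confirm that the leading design's advantage exceeds the variation between transfections.
3. Prepare enough sequence-verified plasmid for the whole batch.
4. Infect and transfect the additional wells, keeping cell density, multiplicity of infection, DNA amount, medium volume and harvest time unchanged.
5. Pool and clarify the supernatants, treating residual vector exactly as in the original comparison.
6. Freeze single-use aliquots. Thaw one and titrate it beside a saved sample from the comparison to set the working dilution.

Activity per volume is roughly protein concentration multiplied by activity per unit protein. There is no need to separate the two for this decision, because the laboratory wants active supernatant and has measured that directly. Building recombinant viruses would take weeks and would describe a production route that it is not going to use.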